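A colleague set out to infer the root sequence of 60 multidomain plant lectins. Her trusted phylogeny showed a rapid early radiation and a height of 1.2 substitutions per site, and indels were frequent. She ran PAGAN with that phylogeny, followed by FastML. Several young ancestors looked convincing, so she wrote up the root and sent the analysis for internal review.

The convincing young ancestors do not validate the root. For families of this shape and depth, giving PAGAN the right tree can improve most nodes yet degrade the oldest. Switching to Clustal Omega with that tree would carry the same risk.

The main revision is to realign with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which suits multiple domains and generally reaches deep ancestors more accurately than phylogeny-aware programs. She should also run PRANK with her phylogeny, because PRANK does profit from it at the root. PAGAN, if retained, should choose its own guide.

Her phylogeny still belongs in every reconstruction, using untrimmed alignments, marginal inference and likelihood-based indels. She should report conflicting positions as unresolved and compare each root's length with modern lectins. A large excess suggests underalignment, in which homologous residues occupy separate columns. Reconstruction seems to tolerate this less well than overalignment.

These preferences are simulation-based and may not transfer to lectins. Simulating on her phylogeny and scoring the root alone would check them.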